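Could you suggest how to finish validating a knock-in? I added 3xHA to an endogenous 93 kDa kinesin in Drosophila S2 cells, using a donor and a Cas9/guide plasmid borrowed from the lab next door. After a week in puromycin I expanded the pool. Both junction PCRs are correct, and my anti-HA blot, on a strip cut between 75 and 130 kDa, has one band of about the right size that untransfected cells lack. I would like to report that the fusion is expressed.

Anti-HA detects every HA-tagged protein in a lysate, and many plasmids put HA on Cas9. In Plasmodium, 3xHA-Cas9 from pDC2-type vectors can outlast brief selection, giving a band near 168 kDa and a presumed fragment near 95 kDa. Evidence for that fragment is thin, and fly cells may differ, so check directly.

Start with the borrowed plasmid's map. If its Cas9 has no HA, your reading stands. Otherwise, untransfected cells cannot settle the matter, because they lack Cas9 too, and junction PCR identifies no protein.

The essential addition is a lane of cells expressing the same Cas9 without your donor. Run it beside the pool and untransfected cells on a long gel, and leave the membrane uncut. That control counts only if full-length Cas9 is visible.

Your kinesin should be absent from both controls, and RNAi against it should weaken the band. Also try anti-Cas9, which may miss fragments, and PCR for retained plasmid. If the bands overlap, use a kinesin-specific antibody or a verified Cas9-free clone before reporting expression.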